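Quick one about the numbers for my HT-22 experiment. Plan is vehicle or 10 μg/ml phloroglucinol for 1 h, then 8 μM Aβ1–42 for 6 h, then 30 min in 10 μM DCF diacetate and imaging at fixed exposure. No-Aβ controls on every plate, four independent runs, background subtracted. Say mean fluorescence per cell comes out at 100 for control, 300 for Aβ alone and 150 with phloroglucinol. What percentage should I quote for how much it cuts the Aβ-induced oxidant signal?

I want the Aβ-induced part of the signal, so I subtract the control. Aβ adds 200 units alone and 50 with phloroglucinol, meaning that 150 of the 200 are removed.

Could phloroglucinol instead be killing cells, so that they hold less dye? The dose is roughly 80 μM, modest for this compound over about seven hours. Because the readout is per cell, simple cell loss would not lower it. Around half the measured cells would have to be leaky and dark, which is unlikely and should be apparent in the images.

I am also assuming that both groups share a baseline of 100. If phloroglucinol alone lowered that to 80, the Aβ increment would be 70 and the reduction 65%. That would shift the figure somewhat without undoing the effect, and nothing given indicates such a shift. If your no-Aβ wells include phloroglucinol alone, they will show it directly.

I would quote a 75% reduction in the Aβ-induced increase in DCF fluorescence, calculated as (300 − 150)/(300 − 100) against the vehicle control. The 50% figure describes the fall in total fluorescence.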